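Does a sterilising filter catch everything living in seawater? From today's reading, no. Around a tenth of coastal bacteria and archaea can slip through, and they are the smallest or most slender, so the community on the membrane underrepresents those types. What I take from this is that collecting by one property shortchanges whichever members lack it.

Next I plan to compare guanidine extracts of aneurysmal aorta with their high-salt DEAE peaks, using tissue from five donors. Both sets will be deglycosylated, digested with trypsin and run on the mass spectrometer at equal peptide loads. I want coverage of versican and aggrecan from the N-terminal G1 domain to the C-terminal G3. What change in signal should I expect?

My column is the filter, with negative charge from glycosaminoglycan chains taking the place of size. My small cells are the G1 fragments that proteases have cut away from those chains, and they will come off early. If I took the peak as representative, I would underestimate G1 in the wall.

The analogy can't give me the net change, because the column also removes competing protein. At equal loading, the signal ratio is roughly the fraction of target recovered divided by the fraction of total protein recovered.

For aneurysmal aorta, the balance is known to go against G1, so I should expect it to be weaker in the peak. Proteoglycans as a class gain only about threefold, G3 tends upward, and whole-protein values may barely move. I'll quantify G1 from the extract and plot peak-to-extract ratios in 50-residue bins along each protein.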